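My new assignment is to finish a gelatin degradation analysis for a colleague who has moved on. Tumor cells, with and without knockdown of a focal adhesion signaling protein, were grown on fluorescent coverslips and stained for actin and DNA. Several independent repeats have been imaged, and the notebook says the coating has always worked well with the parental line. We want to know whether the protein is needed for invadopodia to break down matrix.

My first impulse is to flatten, threshold and count. But this knockdown could change how cells grip and pull, and success with parental cells doesn't show that the coating survived it. Torn-off gelatin would be scored as digested. Real digestion may cover well under one percent of a field per cell, so a single tear could double a field's reading and mask, or flip, the effect I'm after.

First, then, I need to see the untouched gelatin images from every condition with actin alongside. Should they all be free of folds and tears, I can threshold normally.

If they aren't, I'll write definitions and have someone conceal the group names. Digestion means dark specks or patches lacking a bright rim, often by actin puncta. Tearing means an abrupt gap touching bright, gathered coating, often by prominent stress fibers. Gaps outside cells get the same scrutiny. Size alone can't decide, as specks run together.

Next I'll mark every tear and fold, removing them from the background estimate as well as the degradation mask. After that I can pick a single threshold using undamaged gelatin and definite digestion. Per coverslip, I'll divide degraded area by nuclear count, taking both from the usable regions only. I also want the percentage of cells with puncta over degraded spots, which can stay level while area changes severalfold.

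The write-up must list torn area and the proportion of cells removed for each condition. Those cells might be the most affected ones, so I'll run all repeats both with and without removal. Where I can't tell tearing from digestion, I'll say no measurement is possible.

I should remember that nothing here measures force, and my definitions are untested judgment. A repeat with GM6001 would check them, since it should largely stop digestion while tears carry on. Tks5 staining would help verify invadopodia. If damage is widespread, I'll try less time on the gelatin or heavier crosslinking for all conditions.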